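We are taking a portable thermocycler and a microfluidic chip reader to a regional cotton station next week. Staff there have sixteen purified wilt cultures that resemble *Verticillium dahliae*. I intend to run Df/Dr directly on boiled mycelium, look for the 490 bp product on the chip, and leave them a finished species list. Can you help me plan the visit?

Leave a presumptive list and bring DNA home. Your chip cannot tell whose 490 bp product it is measuring, and these primers can also amplify *Gibellulopsis nigrescens*, a similar-looking cotton fungus, along with *V. isaacii* and some *V. longisporum*.

Obtain an ITS1/ITS4 sequence for every culture you will name, then build a tree including verified *Verticillium* and *G. nigrescens* sequences. Finalise *V. dahliae* only for those clustering with it, after a negative A1f/A1r PCR with a working positive control has ruled out *V. longisporum*. Where chip and clean sequence disagree, use the sequence.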